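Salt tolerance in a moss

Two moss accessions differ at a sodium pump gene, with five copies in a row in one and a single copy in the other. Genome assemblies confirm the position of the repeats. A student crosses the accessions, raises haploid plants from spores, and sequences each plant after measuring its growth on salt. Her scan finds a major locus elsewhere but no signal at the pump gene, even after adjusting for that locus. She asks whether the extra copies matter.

Answering no would mistake ancestry for dosage. Plants can inherit the five-copy parent's markers yet carry a shortened array, which weakens the scan's signal. The student should estimate copies in every measured plant, dividing mean deduplicated coverage of the repeat by that of its single-copy flanks. Plotting these counts by haplotype will show whether this particular array changed. She should then fit growth against copies within each major-locus genotype, since only one may respond, and report both slopes with confidence intervals. Until then, she can say only that she detected no haplotype effect.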